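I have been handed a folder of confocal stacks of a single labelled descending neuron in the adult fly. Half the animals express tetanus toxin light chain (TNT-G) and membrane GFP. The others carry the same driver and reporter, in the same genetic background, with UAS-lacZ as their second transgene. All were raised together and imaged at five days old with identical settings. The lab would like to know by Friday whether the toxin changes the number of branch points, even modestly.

A modest effect depends heavily on the baseline, so I should think about what I am subtracting. I would worry if the only comparison animals expressed IMPTNT-V, the inactivated toxin. On limited evidence, that construct can nudge branching and may keep a little activity. Both groups could then move the same way, and I would need reporter-only flies to see how much of the effect had disappeared in the subtraction.

These controls express lacZ, though. They carry an extra expressed transgene but no form of the toxin, so there is no leftover toxin activity to pull them toward the experimental group. The ordinary two-group comparison will do, and I have no reason to ask for new crosses.

I will hide the genotype labels and trace each cell, keeping dendrites apart from presynaptic terminals because opposite changes could cancel. For each compartment, I will report the TNT-G mean minus the lacZ mean with its confidence interval. Friday's summary will describe that as the effect of expressing the toxin, which is what I was asked about.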